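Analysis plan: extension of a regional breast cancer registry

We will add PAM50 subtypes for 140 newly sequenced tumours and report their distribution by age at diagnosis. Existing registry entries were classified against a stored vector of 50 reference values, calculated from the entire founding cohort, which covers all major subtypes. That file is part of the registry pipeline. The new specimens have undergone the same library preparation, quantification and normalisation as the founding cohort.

Classification will follow the established registry procedure. Calls can vary between runs when every run estimates its centring values from a fresh random subset, since small shifts tip tumours that lie between centroids. Here the centring values are read from a file and nothing is sampled. Rerunning the pipeline will return identical labels, so no new reference will be constructed. Reuse is appropriate because the old and new specimens were processed alike.

For each tumour, we will subtract the stored vector from its log2 expression values, calculate Spearman correlations with the five centroids and record the subtype with the highest value. The two leading correlations will be retained so that close calls are visible. Routine sequencing quality checks will precede classification, and the reference file version will be documented.

Subtype frequencies will be reported by prespecified age band with 95% confidence intervals. Age will be compared across subtypes with a Kruskal–Wallis test. The new labels will then be appended to the existing records.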